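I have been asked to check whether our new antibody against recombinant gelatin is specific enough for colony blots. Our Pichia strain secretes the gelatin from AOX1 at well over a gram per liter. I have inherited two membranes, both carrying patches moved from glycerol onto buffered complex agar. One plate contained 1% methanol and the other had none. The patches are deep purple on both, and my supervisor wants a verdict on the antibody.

These spots come from hours of protein capture followed by enzyme amplification. With such a productive strain, slight derepression after glycerol could saturate the color, so my methanol-free membrane may hold plenty of real gelatin. I cannot blame the antibody yet.

That explanation is unproven, so I will repeat the blot with empty-vector patches alongside, wash off the cells and develop everything equally. If those patches stay pale, the signal depends on the gelatin construct. If they darken too, I will investigate nonspecific binding and endogenous phosphatase.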